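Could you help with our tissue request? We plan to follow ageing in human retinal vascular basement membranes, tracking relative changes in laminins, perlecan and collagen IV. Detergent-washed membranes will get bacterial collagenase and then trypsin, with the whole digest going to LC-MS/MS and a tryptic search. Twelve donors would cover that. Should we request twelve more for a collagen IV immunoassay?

Those extra donors are needed only if a step that dismantles your target also silences it. Yet a detector seldom needs the whole object, and a sturdy remnant of something plentiful can give a large signal. Microscopists meet this in paraffin sections, where strongly expressed fluorescent proteins can still glow without antibody staining, probably because a small surviving fraction is enough.

Your harsh step is collagenase, whose helical fragments a tryptic search misses. The remnant is probably collagen IV's resistant end domain, NC1, which trypsin can turn into searchable peptides. Counting only the losses would make you underestimate the signal and double your demand for scarce eyes.

In these membranes, collagen IV remains a leading component of the whole digest, at roughly 13–21% of matrix peak area, though the evidence comes from few donors. Request the first twelve only. Keep the collagenase supernatant, confirm that nothing insoluble remains after trypsin, and inject 2 µg in triplicate. Divide collagen IV's peak area by the matrix total, and check that α1 is about twice α2. Then compare those signal shares across ages, without presenting them as absolute content.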